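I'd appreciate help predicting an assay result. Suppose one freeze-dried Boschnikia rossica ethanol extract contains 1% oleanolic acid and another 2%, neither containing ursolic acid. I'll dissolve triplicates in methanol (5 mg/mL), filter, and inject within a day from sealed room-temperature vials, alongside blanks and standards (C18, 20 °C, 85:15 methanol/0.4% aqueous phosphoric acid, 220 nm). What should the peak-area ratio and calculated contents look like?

In reversed-phase HPLC with UV detection, the area of a resolved peak is proportional to the amount injected, provided the absorbance stays within the detector's linear range. The phosphoric acid keeps oleanolic acid's carboxyl group protonated, so it is well retained on C18, while the extract's sugars, glycosides and other polar constituents elute early in 85% methanol. Its isolated double bond absorbs only modestly at 220 nm, but enough for measurement at tens of milligrams per litre. The usual difficult neighbour is its isomer, ursolic acid, which your extracts lack.

At 5 mg/mL, the 1% extract gives 50 mg/L oleanolic acid and the 2% extract gives 100 mg/L. Both concentrations dissolve readily in methanol and are far below detector saturation. A day at room temperature would matter only if the compound reacted or the solvent evaporated. Oleanolic acid is a stable triterpene whose hindered carboxyl group will not esterify appreciably under those conditions, and the vials are sealed.

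You should therefore see a peak-area ratio of about 2:1 for the richer extract against the poorer, with equal injection volumes. Both peaks should match the standard's retention time, and the blanks should be clear there. With standards bracketing those concentrations, the calculated contents should be about 10 and 20 mg per gram of dried extract, or 1% and 2%, with triplicates agreeing to roughly a few percent of their mean.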